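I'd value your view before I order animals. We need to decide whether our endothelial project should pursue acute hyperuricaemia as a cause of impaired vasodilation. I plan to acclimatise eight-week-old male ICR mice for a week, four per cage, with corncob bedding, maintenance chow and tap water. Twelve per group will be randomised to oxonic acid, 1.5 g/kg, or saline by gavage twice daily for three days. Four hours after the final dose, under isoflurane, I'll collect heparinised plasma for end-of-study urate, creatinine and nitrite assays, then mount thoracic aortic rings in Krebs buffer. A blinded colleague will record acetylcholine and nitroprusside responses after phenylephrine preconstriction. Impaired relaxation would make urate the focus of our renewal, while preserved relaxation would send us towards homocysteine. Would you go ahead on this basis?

The decision depends on these aortas seeing enough urate for long enough, so I'll start with exposure. Oxonate is classically a rat model, and it works only while enough inhibitor remains to compete with urate at uricase. Mice have active hepatic uricase and generally clear small molecules quickly. My rough expectation is a peak one or two hours after gavage, followed by a decline towards baseline. Your large dose may prolong that, but twice-daily dosing could still produce brief pulses that never reach human hyperuricaemic concentrations.

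Would the terminal urate assay protect you? Only partly. A high value would be reassuring, but a normal value at four hours could mean either a missed peak or failed induction, and you would find out after using all the animals. Mouse blood can also generate urate after collection, so slow separation could exaggerate the exposure.

Then I think about the organ bath. Ring assays work well for lasting injury, which the vessel carries with it through dissection. An acute urate effect might instead depend on continuing nitric oxide scavenging or reversible signalling. Washing and equilibration in urate-free Krebs could erase that, leaving normal relaxation even if function was impaired in the animal.

Other worries seem smaller. Oxonate could cause renal injury, but creatinine should flag substantial damage. Isoflurane affects vascular tone, but both groups receive it and it washes out. Nitroprusside already distinguishes a smooth muscle defect from an endothelial one.

I would hold the full order, because I am fairly confident that this design risks sending you to homocysteine without having tested urate adequately. First, run a small time course across one dosing interval, using promptly chilled and separated plasma, and use it to choose a regimen and collection time that give sustained elevation. Second, study paired rings from each mouse with and without a hyperuricaemic concentration of urate maintained in the bath. Preserved relaxation under those conditions would be a defensible reason to redirect the renewal.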